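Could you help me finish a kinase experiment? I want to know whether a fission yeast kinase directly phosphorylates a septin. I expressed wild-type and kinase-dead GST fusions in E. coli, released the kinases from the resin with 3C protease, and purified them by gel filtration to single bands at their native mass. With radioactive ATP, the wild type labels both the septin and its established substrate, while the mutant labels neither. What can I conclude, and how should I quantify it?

A hasty write-up would treat a dark band as proof of efficient phosphorylation, although a long incubation with plenty of enzyme can label even a poor substrate. Your evidence for direct phosphorylation is sound, so the remaining job is to measure it.

Results like yours can mislead when the enzyme still carries GST. A fusion preparation may label a protein that the free kinase does not, even with both controls behaving properly. You cut your kinase away from GST and repurified it before the assay. The activity is already present without the tag, so you need no tag comparison or new construct.

Proceed in the usual way.

1. Titrate the enzyme and run a short time course on each substrate. Choose conditions where both signals rise linearly, since a plateau hides differences in rate.
2. Assay the septin and established substrate together, matching molar concentrations, reaction times and exposures. Include kinase-dead and no-enzyme reactions for background, and a kinase-only lane to locate any autophosphorylation.
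3. Stain the gel to confirm loading and to check that the radioactive band aligns with the septin.
4. Subtract the background from each band, then divide the septin signal by the established substrate's signal. Repeat the reactions to see how much this ratio varies.
5. If another kinase is known to modify the same site, titrate it alongside yours as a benchmark. Test the assembled septin complex too, because a site exposed on a lone subunit may be buried in the native form.

You can report that the kinase directly phosphorylates the septin in vitro, and give the ratio as its relative efficiency under your conditions. Describe the protease step in your methods so readers know which form you assayed. Whether this phosphorylation happens in living yeast needs separate experiments.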